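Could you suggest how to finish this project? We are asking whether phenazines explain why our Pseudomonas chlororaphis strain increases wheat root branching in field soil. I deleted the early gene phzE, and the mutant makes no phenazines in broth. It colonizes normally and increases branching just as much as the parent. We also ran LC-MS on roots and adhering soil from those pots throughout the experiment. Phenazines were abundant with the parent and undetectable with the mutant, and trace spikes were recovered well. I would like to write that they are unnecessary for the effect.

Your reading is sound, and I would write it up with the strains you have.

With an early deletion in live soil, I would normally ask whether the mutant was obtaining an intermediate from its surroundings and completing the pathway. Broth cannot answer that, and it would justify a downstream deletion and precursor feeding. But you measured the products in the very pots where branching occurred. They stayed undetectable with the mutant, while the parent samples and spikes show that the assay could find them. Restored production is therefore not a credible explanation.

First, estimate each strain's effect on branching with the pot as the replicate, and give a confidence interval for their difference. Check that it excludes a loss you would consider important.

Next, present colonization and the soil chemistry beside that comparison, including sampling times, recovery and detection limits.

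Then state that phenazine production is not required for increased branching in this wheat and soil. Spend your remaining effort on other candidates, such as bacterial auxin production.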